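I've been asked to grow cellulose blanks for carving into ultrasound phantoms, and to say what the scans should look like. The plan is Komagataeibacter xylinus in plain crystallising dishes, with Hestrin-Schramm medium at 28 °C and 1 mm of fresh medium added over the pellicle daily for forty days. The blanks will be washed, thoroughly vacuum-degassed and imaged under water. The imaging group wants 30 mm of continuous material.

Trapped air is the obvious worry with ultrasound, but the degassing takes care of that. I'm less comfortable about pouring onto something that is supported only by the liquid beneath it. If a layer forms at the boundary with air, and then drops below that boundary, the next growth has nothing to build on. It becomes a separate layer, and the cycle repeats.

My pellicle will get heavier by the day, and even these shallow feeds will put it under. So I should expect loose sheets with liquid between them. I'd guess that those boundaries would show as horizontal echoes, if the blank survived carving at all. The imaging group might decide that bacterial cellulose makes a poor phantom, when the fault lay in how I grew it.

I need the first pellicle fastened where it forms. I'll clamp woven stainless steel mesh level in each dish and fill until the meniscus touches it. The aperture is a matter of experience: cellulose grows into 1 mm openings and still peels with little loss, whereas it only sits on 0.2 mm and leaves more behind in 2 mm. I'll order 1 mm, start feeding once the pellicle has formed in it, and budget for slightly under 1 mm of growth daily. Before handing anything over, I'll cut one blank vertically and confirm that its laminations are bonded.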